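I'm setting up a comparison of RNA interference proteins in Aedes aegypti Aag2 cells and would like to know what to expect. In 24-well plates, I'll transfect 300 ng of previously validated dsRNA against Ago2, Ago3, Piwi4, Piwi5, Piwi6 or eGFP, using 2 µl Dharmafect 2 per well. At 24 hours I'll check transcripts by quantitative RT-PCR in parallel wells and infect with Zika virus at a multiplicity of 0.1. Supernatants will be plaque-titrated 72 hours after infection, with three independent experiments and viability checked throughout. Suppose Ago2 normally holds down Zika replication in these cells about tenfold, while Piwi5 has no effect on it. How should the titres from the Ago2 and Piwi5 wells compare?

Transfected long dsRNA is cut by Dicer-2 into siRNAs, which guide Ago2 to destroy the matching transcript. Piwi5 silencing therefore uses an intact pathway, whereas Ago2 silencing uses the very protein being removed. That sounds as though it could defeat the knockdown, but the Ago2 already present cleaves its own message, and protein levels then fall through turnover and cell division. Silencing only weakens once Ago2 has become scarce, so the feedback limits the depth of depletion without preventing it. Your dsRNAs are also already validated, and you will check the transcripts.

The timing is suitable. Some Ago2 protein will remain at infection, but at a multiplicity of 0.1 much of the virus is made in later rounds, when depletion is better established, and dsRNA silencing generally lasts for the four days you need. Any general effect of transfection, or competition from the added dsRNA, is shared by the Piwi5 and eGFP wells.

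You should therefore see higher titres in the Ago2 wells than in the Piwi5 wells, with Piwi5 close to the eGFP control. As a rough estimate, expect a severalfold difference, approaching tenfold if depletion is efficient, since a partial knockdown releases only part of the restriction. Compare log titres with eGFP within each of the three experiments, and an increase of that size should be visible above ordinary plaque assay variation.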